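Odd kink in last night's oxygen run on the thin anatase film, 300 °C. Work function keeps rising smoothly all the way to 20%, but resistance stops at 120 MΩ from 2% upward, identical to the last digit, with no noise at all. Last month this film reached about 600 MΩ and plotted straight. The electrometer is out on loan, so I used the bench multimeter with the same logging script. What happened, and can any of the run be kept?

The multimeter almost certainly ran out of range. Many bench meters have a top range of 100 MΩ with 20% overrange, which is exactly 120 MΩ, and the meter or script evidently logged that ceiling on overload. A real film would show noise, and the smoothly rising work function suggests yours kept responding. To confirm it, disconnect a lead and run the script, which should log the same number.

Much of the run can be kept:

- The work function series should be usable throughout. Check it against last month's, because the meter's test voltage can shift the film's potential under the probe.
- Resistance below 2% oxygen is usable wherever it is under the ceiling and shows normal noise, though accuracy is poorer on the top range.
- Resistance from 2% upward is lost. Mark it as above 120 MΩ and exclude it from fits, without filling it in from last month.

For the repeat, the simplest option is to wait for the electrometer or borrow a source meter or picoammeter. At 1 V, 600 MΩ passes about 1.7 nA.

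If you need it sooner, use the multimeter's own input as a shunt. Put a stable 1 V source, the film and the meter in series, with the meter on DC volts and its input fixed at 10 MΩ rather than high impedance. The film resistance is then 10 MΩ × (source voltage / reading − 1), so 600 MΩ reads about 16 mV. Use shielded leads, integrate over at least ten mains cycles, and check with a known 100 MΩ or 1 GΩ resistor. Keep one film electrode at probe ground, and read CPD with the source set to zero.

Repeat the full series so the low points overlap with last night's, and have the script flag overloads or several identical readings in a row.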